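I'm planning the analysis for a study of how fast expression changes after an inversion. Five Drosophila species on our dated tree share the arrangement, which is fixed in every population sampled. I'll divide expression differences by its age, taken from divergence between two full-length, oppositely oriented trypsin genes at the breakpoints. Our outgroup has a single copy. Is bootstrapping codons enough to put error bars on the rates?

People usually ask whether the arrangement still segregates within species, but your population sampling covers that.

Look instead at where your denominator comes from: it counts time since a different event. If a timer was already running when the process began, every rate calculated from it is too slow, and resampling only describes scatter around the wrong value.

Your timer began with the trypsin duplication. The genes may have sat side by side for millions of years before an inversion broke between them and turned one around. That looks just like simultaneous copying at staggered breaks, and an outgroup that left before the duplication has one gene either way. You could mistake rapid regulatory change for sluggish change.

Breaks between duplicates are frequent enough that the simpler story can't be assumed, especially with whole genes. Take the five species' common ancestor as the younger limit and their split from the nearest noncarriers as the older, and calculate rates at both. Treat the trypsin date as an approximate maximum age. Use it as the denominator only if it fits those limits and breakpoint alignments show an arbitrary duplicated stretch, such as shared spacer DNA with gene fragments.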